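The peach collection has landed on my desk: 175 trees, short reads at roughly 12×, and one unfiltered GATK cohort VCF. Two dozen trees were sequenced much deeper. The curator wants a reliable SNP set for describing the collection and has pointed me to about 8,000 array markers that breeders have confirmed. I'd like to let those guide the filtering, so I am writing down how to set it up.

I should hard-filter the markers on our own annotations before using them in variant quality score recalibration. That means extracting their records from the cohort VCF, looking at the distributions, dropping anything with QD < 2, FS > 60, MQ < 40 or SOR > 3, and counting what remains. That subset becomes both training and truth, with a prior of 13. The callset itself goes in raw, and I'll start at 99.9% sensitivity.

It feels wasteful to discard confirmed SNPs, but the model sees only how our reads behave at them. With 8,000 truth sites, that tranche can reject just eight. Any further badly called markers have to pass, bringing along artifacts that score as well as they do. Adding good training sites wouldn't lift that requirement, so the truth list itself needs cleaning.

I have only thin evidence for how much this helps. I'll also run the full list and plain hard filters, remove SNPs shared by all three, and see which remainder best matches the clusters and linkage decay from well-called SNPs in the deep trees.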